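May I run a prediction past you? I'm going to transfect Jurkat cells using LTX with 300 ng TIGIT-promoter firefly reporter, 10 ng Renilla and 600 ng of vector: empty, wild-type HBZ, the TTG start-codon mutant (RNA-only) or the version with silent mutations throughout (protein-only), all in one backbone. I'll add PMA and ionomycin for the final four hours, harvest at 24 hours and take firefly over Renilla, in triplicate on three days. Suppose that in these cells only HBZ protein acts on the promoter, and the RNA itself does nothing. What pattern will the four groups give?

Your prediction depends on what each vector supplies. Wild-type HBZ gives both native RNA and protein, the TTG mutant gives nearly native RNA without normal translation, and the silent mutant gives the same protein from a heavily altered RNA. If only protein acts, the groups should sort by whether they make it.

Unequal expression could blur that, because recoding can change transcript stability and translation even in a shared backbone. To change the pattern, though, the silent mutant would have to make so little protein that its effect vanished. A modest difference is much more likely, and would alter only the size of its response. The amount of TTG transcript hardly matters, since you are supposing that the RNA does nothing.

TTG can also act as a weak start codon, so that mutant might make a trace of protein. Such initiation is usually only a small fraction of that from ATG, and I would not expect it to move the reporter appreciably. Likewise, PMA and ionomycin may shift Renilla expression, but all four groups receive them, so stimulation alone will not separate the groups. The raw Renilla counts will show whether HBZ has any marked effect of its own on the denominator.

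I would expect two pairs. Empty vector and the TTG mutant will sit together at the stimulated baseline, about 1 when normalised to empty vector. Wild-type and the silent mutant will both depart from it in the same direction, by broadly similar but not necessarily identical amounts. Your supposition does not itself fix the direction, but HBZ is associated with TIGIT induction, so I expect both to be higher: wild-type ≈ protein-only > RNA-only ≈ empty.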